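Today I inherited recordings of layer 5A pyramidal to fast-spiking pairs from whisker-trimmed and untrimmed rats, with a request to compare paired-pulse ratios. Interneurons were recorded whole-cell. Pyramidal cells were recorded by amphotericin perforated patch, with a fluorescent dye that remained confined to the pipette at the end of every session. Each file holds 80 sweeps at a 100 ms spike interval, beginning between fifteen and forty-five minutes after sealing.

The presynaptic recordings were perforated, and the excluded dye tells me that the patches never ruptured. Unequal start times would worry me with whole-cell pyramidal recordings, since dialysis at this connection appears to increase release and lower the paired-pulse ratio over roughly half an hour. Amphotericin pores pass small monovalent ions while retaining larger cytoplasmic constituents, so that washout is absent. I can use the ordinary comparison without matching dialysis times or swapping partners.

I will check that both spikes fired on each sweep, that amplitudes and membrane potentials were steady, and that the interneuron's access resistance stayed within 15%. Then I will measure both EPSPs across all accepted sweeps, including failures. Each connection gets one ratio, mean EPSP2 divided by mean EPSP1, because ratios of single sweeps become unstable when the first response is tiny.

Finally, I will estimate the difference between trimmed and untrimmed groups with a confidence interval, accounting for pairs from the same rat. First EPSP amplitudes and failure fractions will go alongside it.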